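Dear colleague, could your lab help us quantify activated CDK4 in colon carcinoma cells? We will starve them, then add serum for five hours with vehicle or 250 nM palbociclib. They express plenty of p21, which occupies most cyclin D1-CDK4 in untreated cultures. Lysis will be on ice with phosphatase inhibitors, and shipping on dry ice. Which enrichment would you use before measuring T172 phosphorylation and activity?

Happy to help. Phosphate loss during handling is the usual fear, but your cold lysis and inhibitors address it.

My concern is using the makeup of an untreated sample to select the bait for a treated one. If treatment moves active molecules between subgroups, a broad bait can register no change while a narrow one registers a large fall.

Cyclin D1 is the broad bait here, taking CDK4 regardless of p21. Used alone, it could persuade you to raise a dose that already works, particularly as the drug should wash off the beads.

With your regimen, expect cyclin D1 precipitates to keep their T172 phosphorylation and activity even as cellular pRb phosphorylation drops. The decreases appear in p21 precipitates, probably because the active enzyme lacks p21 after treatment. The evidence is qualitative, so I cannot promise a size.

Send enough for parallel cyclin D1, cyclin D3 and p21 pull-downs, plus a whole-lysate blot of phospho-T826 and total pRb. Include a dish given roscovitine throughout stimulation, which should demonstrate that we can detect a loss of cyclin-bound phosphorylation. We will report each pull-down separately, with its CDK4 recovery.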